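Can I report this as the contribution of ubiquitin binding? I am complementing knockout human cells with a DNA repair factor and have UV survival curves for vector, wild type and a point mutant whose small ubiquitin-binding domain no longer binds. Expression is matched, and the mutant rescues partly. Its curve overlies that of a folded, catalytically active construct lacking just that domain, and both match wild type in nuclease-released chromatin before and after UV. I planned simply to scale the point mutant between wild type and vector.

Yes, go ahead. Read the dose leaving 37% survival from each curve and calculate (wild type − point mutant)/(wild type − vector). Do this for each independent experiment, then report the mean fraction of rescue lost with its uncertainty.

That calculation misleads when a mutated domain does more damage than an absent one. In human Polη, for instance, point mutants of the ubiquitin-binding zinc finger can accumulate poorly on chromatin and rescue far less than a nuclear-targeted truncation without the finger. There, the estimate has to rest on the truncation and a control for its missing PCNA-binding motif, with further mutants to test redundancy.

Your point mutant behaves like the clean deletion, and both reach chromatin normally. There is thus no extra defect to separate out, and no reason to build more constructs before reporting. Describe the value as the share of rescue lost without this domain's ubiquitin binding, in these cells and with the protein's other interactions available. Show the deletion curve and chromatin blot beside it.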